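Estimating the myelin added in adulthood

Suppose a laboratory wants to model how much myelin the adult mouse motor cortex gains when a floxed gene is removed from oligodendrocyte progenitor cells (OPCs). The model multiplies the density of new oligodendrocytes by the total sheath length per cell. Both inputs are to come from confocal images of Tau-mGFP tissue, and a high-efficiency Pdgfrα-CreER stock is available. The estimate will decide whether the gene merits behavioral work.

Most investigators would cross the available driver to the reporter, trusting its reported OPC specificity with Rosa26-YFP. That cross supplies neither input, because GFP appears throughout the cortex and individual cells cannot be identified. The effect is unexplained and is known from one adult C57BL/6 colony.

Obtain sheath lengths with the separate, less efficient Pdgfrα-CreERT2 line. Pilot it locally by staining for GFP and PDGFRα at day 7 and the endpoint. Cells should be resolvable, and vehicle-treated littermates of the same genotype nearly blank.

This line's incomplete deletion can pull the modeled effect toward zero. As a rough guide from one gene, expect deletion in half of OPCs, against about 90% with the efficient driver. Measure it independently of GFP.

Confirm the density input using the efficient driver without Tau-mGFP. Supply EdU at 0.2 mg/mL in drinking water for 24 days, beginning 7 days after the first tamoxifen dose. Check that nearly all OPCs are labeled, and count EdU-positive, CC1-positive cells. Sheath lengths still reflect partial deletion, so state that limit and decide on behavioral work only once the EdU counts are available.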